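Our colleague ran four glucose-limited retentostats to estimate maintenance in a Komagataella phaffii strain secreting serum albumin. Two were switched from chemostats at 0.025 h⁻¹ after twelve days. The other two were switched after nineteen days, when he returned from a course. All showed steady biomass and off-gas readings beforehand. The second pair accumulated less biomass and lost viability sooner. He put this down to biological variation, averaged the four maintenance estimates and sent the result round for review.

The average should be withdrawn, because these pairs are not replicates of one condition. Multiplying dilution rate by elapsed hours gives about seven volume changes for the first and eleven for the second. In this yeast, such an extension can bring nearly twice the maintenance demand, with poorer viability and biomass yield. Steady readings do not exclude this, and neither does the small number of added generations.

He should report the pairs separately with their chemostat durations. Each run needs its own fit of qS = μ/YXS + mS + qP/YPS, which divides glucose uptake per viable biomass into growth, maintenance and albumin production. The fit must allow for retained dead cells. He should also compare the curves with predictions from slow chemostats and exclude filter leaks and feed errors.

For the repeat, he should fix the switch at about seven volume changes and time inoculation around his absences. Duration remains a provisional explanation, since the evidence is sparse and the mechanism unknown. Deliberately replicating both durations would test it for his strain.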